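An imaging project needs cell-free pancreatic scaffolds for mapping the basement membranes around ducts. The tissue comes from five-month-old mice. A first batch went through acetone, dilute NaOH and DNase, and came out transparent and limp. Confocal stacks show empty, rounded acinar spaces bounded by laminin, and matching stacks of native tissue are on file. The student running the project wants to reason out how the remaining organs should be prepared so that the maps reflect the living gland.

Start from what a scaffold image records. The antibody marks matrix wherever it lies after extraction. That position matches the living gland only if the matrix has kept its shape without cells.

In native tissue, cells and matrix share the job of support. Extraction takes away the cells' share, so the outcome depends on the strength of what remains. Embryonic and newborn pancreatic matrix probably has too little, and it collapses even in brief, dilute NaOH. Such tissue needs crosslinking while intact, using 5 mM of the carbodiimide EDC for five minutes.

These donors, however, are five months old. The benefit of crosslinking is already fading two weeks after birth, and adult matrix can hold its own layout. The rounded spaces in the first batch agree with this. Limpness is expected of a soft organ emptied of cells. Crosslinking would therefore have nothing to correct, and it could attach cell-surface proteins to the scaffold.

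It follows that the usual procedure is right, with each step removing something that would obscure the image. Agitate throughout, and rinse well in ultrapure water after each of the first three steps.

1. Lipids hinder aqueous extraction, so treat fresh tissue with acetone for the time used on the first batch, changing it halfway.
2. Alkali dissolves cells but also attacks matrix, so use the same dilute NaOH and stop at complete transparency.
3. DNA can linger in clear tissue, so digest with DNase I at 37°C as before.
4. Debris diffuses out slowly, so wash for three days in PBS with penicillin and streptomycin.
5. Transparency alone proves little, so confirm that nuclei, cytoplasm and E-cadherin are absent. Compare laminin and collagen IV with native tissue in sections and whole mounts.

The student can process the remaining organs this way and begin mapping.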